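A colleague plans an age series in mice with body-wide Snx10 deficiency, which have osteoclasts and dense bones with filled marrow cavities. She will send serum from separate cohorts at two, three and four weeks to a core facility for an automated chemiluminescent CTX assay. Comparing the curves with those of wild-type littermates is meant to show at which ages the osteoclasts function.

Neither extra time points nor a different analyser makes CTX a test of cell function. In this line, it can reach about 250% of normal even though cultured osteoclasts leave mineral almost untouched.

She should add cultures at each age, using spleen precursors from roughly six mice per genotype. After differentiating equal numbers on bone slices, she should compare pit volume per osteoclast, rerunning any batch whose wild-type cells barely resorb. Wherever mutant osteoclasts appear but excavate little, she should score them as impaired, however high the curve climbs.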